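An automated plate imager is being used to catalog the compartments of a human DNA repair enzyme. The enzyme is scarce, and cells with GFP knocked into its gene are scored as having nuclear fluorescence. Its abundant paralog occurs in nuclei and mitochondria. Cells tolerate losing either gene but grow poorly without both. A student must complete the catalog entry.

**Is "nucleus only" justified?** No. A plentiful, redundant paralog may keep a scarce protein's mitochondrial pool undetectable, even with a more sensitive camera.

**Which wells should be added?** Most importantly, knock out the paralog in the knock-in line and image it alongside parental cells, using identical settings and a mitochondrial marker. Also image a strong-promoter fusion in wild-type cells.

**What would justify adding mitochondria?** Signal in both tests would, with the conditions stated. Overexpression alone could reflect mistargeting. The precedent is one plant gene pair, so confirm with an independent knockout.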